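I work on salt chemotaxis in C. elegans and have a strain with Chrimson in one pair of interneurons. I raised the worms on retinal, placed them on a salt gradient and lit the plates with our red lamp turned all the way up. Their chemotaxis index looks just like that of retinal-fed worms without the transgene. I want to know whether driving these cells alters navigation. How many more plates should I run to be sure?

Spend those plates on lower intensities. Behavior does not always respond more as light increases, and an activation effect can fade or switch direction as the lamp gets brighter. Membrane properties, circuit feedback and reactions to light are all possible reasons. More plates at your present setting would only sharpen one point on an unknown curve.

Set the lamp to 1, 5, 20 and 100 percent, measure irradiance at the agar, and keep exposure timing identical. Give every intensity its own retinal-fed, nontransgenic plates, because the baseline may shift too.

Subtract the mean control index from the mean transgenic index at each intensity. Attach confidence intervals corrected for the four comparisons, and test whether genotype interacts with dose. Track crawling as well, since stalled worms give misleading indices. If only the dimmest setting works, go dimmer still, and confirm any effect on a fresh batch.

The evidence behind this caution comes from a few fly neurons, and your cells may behave differently. Until you have checked, say only that no effect was detected at the intensity tested.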